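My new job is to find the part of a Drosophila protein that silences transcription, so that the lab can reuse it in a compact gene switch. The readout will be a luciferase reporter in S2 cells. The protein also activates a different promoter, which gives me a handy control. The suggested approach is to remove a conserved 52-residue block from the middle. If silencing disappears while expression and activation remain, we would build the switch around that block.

What would that mutant really tell me? Only that it can't silence. A deletion this big can wipe out an activity that sits in the intact sequence beside it, and neither a good blot nor continued activation rules that out. I could end up building the switch from the wrong piece.

The demonstrated case is one activity of adenoviral E1A, measured with reporters in a single cell line. I don't know that a fly protein will do the same, but I have no grounds to assume it won't. Distortion of the neighbor and failure to enter the nucleus are both untested guesses at the cause, and my plan needn't depend on either.

First I need finer resolution. I'll walk through the block and both flanks with deletions of 10 to 25 residues, skipping nothing, and compare each with wild type and empty vector. I mustn't economize on the flanks, since that's where a misassigned activity would be. Inside any compact fold I'll use surface substitutions, because even a short deletion could wrect the structure.

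Next I'll trim from each end and ask whether a piece without the block silences by itself. Every piece gets a tag, in case our antibody's epitope goes missing. Pieces can be weaker or act in cells where the parent doesn't, so I'll check specificity too.

Then, for any short deletion that stops silencing, especially in a linker, I'll put back the same number of scrambled or unrelated residues. If silencing returns, that stretch probably just sets a distance. If it doesn't, and expression and localization are normal, the sequence probably counts. Activation gets its own test, as its needs may differ.

If only a flanking deletion fails, and a specific, working piece without the block contains that flank, the flank gets the credit. If no such piece works, I still don't know, and I'll turn to the internal deletions and replacements. I'll also include the block alone, and if it silences with the original specificity, I'll build the switch around it.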